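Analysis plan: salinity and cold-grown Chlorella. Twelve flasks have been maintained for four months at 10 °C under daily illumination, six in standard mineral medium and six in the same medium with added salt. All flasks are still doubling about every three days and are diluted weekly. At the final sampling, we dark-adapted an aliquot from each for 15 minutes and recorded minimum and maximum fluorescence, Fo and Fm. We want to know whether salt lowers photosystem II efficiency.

We will calculate Fv/Fm = (Fm − Fo)/Fm for each flask and compare treatments with Welch's t-test, reporting the mean difference and its 95% confidence interval.

This ratio can mislead when algae have sat idle through long storage or darkness, because it may persist after electron transport becomes undetectable. Such material needs a rapid light curve before it is called active. Our cultures, however, keep doubling in mineral medium, which requires photosynthetic electron flow. Fv/Fm is therefore a suitable stress indicator, and the comparison will proceed without further measurements.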